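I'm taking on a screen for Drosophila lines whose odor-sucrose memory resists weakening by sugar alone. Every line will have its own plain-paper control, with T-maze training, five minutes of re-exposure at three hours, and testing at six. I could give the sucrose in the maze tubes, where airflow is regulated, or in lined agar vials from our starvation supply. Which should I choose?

Poor learners might seem a problem, but each line's own control will expose them.

These options deliver one reward in two environments, and I shouldn't assume that makes them one treatment. If an effect depends on the environment, choosing badly removes it from normal animals too. A screen for its absence then fills with false hits.

That is what the maze would do. Sucrose there causes no detectable loss even in normal flies, so ordinary lines would look resistant. Housing vials support the effect, for no reason anyone has identified. They do so even when training also happens in vials, which rules out simple contrast with training.

I'll take the vials, with 3 ml of 1% agar and dried-sucrose paper, and return the flies to sugar-free agar after their five minutes. No odor goes in, as a novel one would protect the memory. Each batch will include the parental stock. If its score fails to fall, I'll check the vials and look for stray odors before calling any line a hit.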